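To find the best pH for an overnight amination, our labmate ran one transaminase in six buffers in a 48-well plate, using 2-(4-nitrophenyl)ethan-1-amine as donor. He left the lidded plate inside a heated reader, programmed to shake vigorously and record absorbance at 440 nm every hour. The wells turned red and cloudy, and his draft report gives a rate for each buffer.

The rates need remeasuring, since automated shaking still leaves a cloudy suspension that reports product only roughly. Swap the lid for clear adhesive film and incubate fresh reactions inverted on a separate shaker, so that the liquid wets the adhesive. The red solid builds up there as a transparent coating. Bring the plate to the reader film side up for each measurement, then resume inverted shaking. Keep the original film on throughout, because it holds the color formed so far. For these larger wells, first check leakage and linearity with fully reacted pyruvate standards.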